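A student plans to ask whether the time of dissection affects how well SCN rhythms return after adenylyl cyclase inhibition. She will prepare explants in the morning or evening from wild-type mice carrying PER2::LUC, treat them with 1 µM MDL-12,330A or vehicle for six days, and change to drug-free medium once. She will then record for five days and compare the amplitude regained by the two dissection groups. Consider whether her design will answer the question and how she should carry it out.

**Question 1. When does a single medium change give a misleading picture of recovery from this inhibitor, and is this such a case?**

It misleads with Bmal1−/− mouse SCN explants. After chronic MDL-12,330A or H-89, they usually restart only after a second washout, a pattern noted qualitatively and not expressed as a recovery rate. Her explants all come from wild-type mice, and wild-type SCN recovers immediately on the first washout. Whether the mutants are waiting for another wash or simply for more time, the delay belongs to a genotype she is not using. Her single change is appropriate.

**Question 2. How should she run the recordings?**

She should culture each slice on a membrane insert at 36 °C, in 1.2 ml of recording medium with 0.1 mM luciferin, and record several baseline cycles. During a medium change, she adds 1 µM MDL-12,330A or vehicle, with both dissection times represented in each treatment. The dishes then remain undisturbed for six days, over which she should expect the treated rhythms to damp. To wash out, she lifts each membrane, including those of the vehicle controls, into a new dish of fresh, drug-free medium. She then records for the planned five days, expecting rhythms to resume straight away.

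**Question 3. How should she turn the traces into an answer?**

She should fit and subtract each trace's baseline, identify the peaks and troughs, and measure amplitude over the same number of cycles before treatment and after washout. For every slice, she calculates the amplitude after washout divided by the amplitude before treatment. Dividing that ratio by the mean vehicle ratio for the same dissection time accounts for time in culture and the medium change itself. She should go ahead with one washout and five days of recording, and compare these corrected ratios between the morning and evening groups.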